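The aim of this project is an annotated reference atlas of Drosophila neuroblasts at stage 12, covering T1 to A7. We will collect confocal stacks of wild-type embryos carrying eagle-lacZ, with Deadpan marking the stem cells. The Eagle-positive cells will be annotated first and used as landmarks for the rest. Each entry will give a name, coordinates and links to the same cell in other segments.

Annotators will expect five Eagle-positive neuroblasts per thoracic hemisegment and four per abdominal one. Links will not follow coordinates, since the extra thoracic cell occupies abdominal NB3-3's grid position.

All specimens will be co-stained for Msh. After NB6-4 and NB7-3 are marked at the rear, the remaining Eagle-positive, Msh-negative neuroblast will be entered as NB3-3 and linked across segments. In the thorax, its immediately medial, Msh-positive neighbour will get a separate entry, NB3-4. That name is provisional and other maps use it differently, so every entry will list its markers.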